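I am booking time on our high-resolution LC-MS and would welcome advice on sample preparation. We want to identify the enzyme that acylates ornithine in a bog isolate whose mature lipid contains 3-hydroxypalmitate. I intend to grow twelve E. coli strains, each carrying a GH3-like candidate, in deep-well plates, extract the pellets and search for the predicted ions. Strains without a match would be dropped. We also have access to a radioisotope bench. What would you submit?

Submit lysate reactions as well as pellets, because a mass spectrometer cannot find a product the host never made. OlsH, a GH3-like enzyme from Singulisphaera acidiphila, can give nothing detectable in living E. coli while being clearly active in supplemented lysate. That cellular result is thinly documented. Free fatty acid may be scarce, or product may be lost or missed. Running both sample types will show whether your candidates share the problem.

1. Make extracts of all twelve strains and an empty-vector strain at 1.5 mg/mL protein.
2. Give each extract two reactions, one with palmitate and one with 3-hydroxypalmitate. Do not skip palmitate. OlsH gives a far weaker signal with hydroxy acid, possibly through delivery or extraction as well as preference, and your enzymes' preferences are unknown.
3. For each reaction, dry 10 µL of 200 mM acid stock with 100 µL of 0.1% Triton X-100. Sonicate for 20 minutes in 10 µL of 1 M Tris, pH 7.9.
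4. Bring to 200 µL containing 100 µL extract, 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine. Raising both ATP and MgCl₂ to 10 mM increases OlsH activity and is worth trying for faint signals.
5. Incubate at 30 °C for 30 minutes, perform a Bligh–Dyer extraction and look for labelled lipid by thin-layer chromatography.
6. Repeat positive reactions and their controls with unlabelled ornithine, and pool replicates for LC-MS. Search for the product of the acid you supplied, rather than just the mature lipid.

A strong palmitate signal shows activity without identifying the natural substrate. Deleting the gene in your isolate can confirm its role.

Keep using cells for any candidate that gives an identified product there that the control lacks. If only lysate works, continue in lysate with the acid giving the stronger signal. Drop a strain that is blank throughout only after checking soluble expression, trying other substrates and running a known active enzyme.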